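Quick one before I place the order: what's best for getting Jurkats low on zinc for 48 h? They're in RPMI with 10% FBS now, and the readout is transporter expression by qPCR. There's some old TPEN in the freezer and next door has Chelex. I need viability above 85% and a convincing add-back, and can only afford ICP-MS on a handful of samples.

I'd use Chelex-treated FBS, since serum supplies nearly all your zinc. TPEN readily kills Jurkats over 48 hours, so keep it for a positive control, around 2 to 5 µM for 4 hours.

Stir the serum with 5% w/v sodium-form Chelex overnight at 4°C, remove the resin, check pH and filter into plastic. Use it at 10% in untreated RPMI. Chelex strips other metals too, so restore calcium and magnesium, and copper or iron if they fall.

Compare untreated, depleted and depleted plus 5 µM zinc sulfate. MT1X or MT2A should drop and recover with zinc alone. Pilot that with viability at 24 and 48 hours, blending back some untreated serum if you dip below 85%.

Spend the ICP-MS on those three complete media and a process blank.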